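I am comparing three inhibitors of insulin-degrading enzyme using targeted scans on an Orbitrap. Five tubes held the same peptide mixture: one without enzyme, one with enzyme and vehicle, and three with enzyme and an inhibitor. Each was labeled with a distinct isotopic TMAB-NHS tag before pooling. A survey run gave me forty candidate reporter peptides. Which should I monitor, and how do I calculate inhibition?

Strike every candidate containing His, Tyr or Cys from your target list, however clean its unmodified peak looks. Impurities in the tags can iodinate His and Tyr and cyanylate Cys, draining that peak by a different amount in each channel. Extra loss in an inhibitor channel makes the compound look weaker, while extra loss in the vehicle channel can make an inactive compound seem protective. Narrow scans will miss the shifted masses, and high resolution cannot recover the lost signal.

Use the survey data to search for iodinated His and Tyr (+125.897 Da for one iodine, +251.793 Da for two) and cyanylated Cys (+24.995 Da). An empty search does not clear a candidate. That also requires equal channels from identical untreated aliquots labeled with all five tags, which is how you learn whether your own batches are affected.

From the eligible peptides, choose those clearly cleaved in the vehicle tube. Calculate cleavage as 1 − channel intensity / no-enzyme intensity, then apparent inhibition as 1 − inhibitor cleavage / vehicle cleavage. Rotate the tags when you repeat, and confirm that protection follows the compound.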